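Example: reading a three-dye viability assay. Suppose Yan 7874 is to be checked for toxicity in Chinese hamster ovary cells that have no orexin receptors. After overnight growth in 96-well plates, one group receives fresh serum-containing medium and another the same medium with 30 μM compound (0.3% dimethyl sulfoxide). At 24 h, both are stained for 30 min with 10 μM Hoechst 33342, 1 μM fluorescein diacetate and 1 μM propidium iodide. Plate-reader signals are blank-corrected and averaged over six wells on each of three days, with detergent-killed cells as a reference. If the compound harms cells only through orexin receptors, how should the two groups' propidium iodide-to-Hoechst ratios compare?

Only the treated wells contain dimethyl sulfoxide, so any death caused by the solvent would be blamed on the compound. However, these cells generally tolerate 0.3% well for a day, and appreciable killing usually takes roughly 2% or more, so the mismatch is too small to change the prediction. With no orexin receptors to act on, a compound that harms cells only through them will leave membranes intact. Propidium iodide will stay out, while Hoechst stains all nuclei and corrects for cell number. The two ratios should therefore be about equal, and both far below the detergent-killed reference. A clear rise in the treated wells would point to toxicity independent of orexin receptors.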